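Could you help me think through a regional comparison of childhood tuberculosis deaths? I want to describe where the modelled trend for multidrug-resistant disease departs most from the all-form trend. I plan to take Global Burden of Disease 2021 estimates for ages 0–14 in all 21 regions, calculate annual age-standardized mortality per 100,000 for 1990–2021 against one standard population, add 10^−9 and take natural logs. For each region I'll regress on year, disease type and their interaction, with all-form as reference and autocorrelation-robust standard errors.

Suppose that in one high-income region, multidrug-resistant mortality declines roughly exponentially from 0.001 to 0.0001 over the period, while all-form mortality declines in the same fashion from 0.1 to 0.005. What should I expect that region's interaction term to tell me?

Expect an interaction of about +0.022 per year on the log scale, meaning that multidrug-resistant mortality fell more slowly than all-form mortality in that region.

Over the 31 years, the all-form slope is ln(0.005/0.1)/31, or about −0.097, a decline of roughly 9.2% a year. The multidrug-resistant slope is ln(0.0001/0.001)/31, or about −0.074, a decline of roughly 7.2% a year. The interaction is the second slope minus the first. Exponentiating it shows that the ratio of resistant to all-form mortality grew by about 2.3% a year, doubling from 1% to 2% even as both rates fell.

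With rates this low, it is natural to wonder about the added constant, which would flatten a slope if the rates approached it. However, your smallest rate is 100,000 times larger than 10^−9, so its log shifts by only about 0.00001, against a total change of 2.3. The coefficient is effectively untouched, and you can compare it with the other regions as a measure of how far the modelled trends diverge.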